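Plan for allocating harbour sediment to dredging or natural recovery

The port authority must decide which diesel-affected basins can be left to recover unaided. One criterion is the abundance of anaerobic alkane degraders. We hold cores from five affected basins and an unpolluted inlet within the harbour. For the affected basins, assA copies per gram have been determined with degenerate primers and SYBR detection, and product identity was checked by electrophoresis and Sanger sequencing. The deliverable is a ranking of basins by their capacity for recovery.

Ranking will wait until we know what the assay counted. A basin could come first simply because its DNA yields more unrelated product, which SYBR also detects. The existing checks cannot exclude this, since similarly sized fragments migrate together and numerous rare sequences can lie beneath a readable Sanger trace. Inflation may differ between basins, so even their order is uncertain.

**Obtain the decisive evidence.** Assay the inlet cores to establish local background. Deep-sequence their products alongside high-count and low-count products, covering every basin. Attach adapters to all primers without changing their proportions in the mixture.

**Identify the products.** After merging and quality filtering, group reads at roughly 97% identity. Query a general nucleotide database so that ribosomal and other metabolic genes can be detected. Use 70% identity and coverage against known assA as a starting screen, inspect the annotations, and confirm candidates in a phylogeny of verified references rooted on pyruvate formate lyase. Record each cluster as target, off-target or unresolved.

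**Test the ranking.** For every core, compute f = target reads / total quality-filtered reads. Use reads because clusters vary in abundance. Compute a second f that includes unresolved reads as target. Rank the basins by raw counts and by counts multiplied by each f, adjusting the inlet likewise. These scenarios test sensitivity and are not validated corrections, as purification and reamplification distort composition.

**Apply the decision rules.** No basin near background receives credit for enrichment. Where f is low or the excess over the inlet is lost, redesign primers around confirmed harbour sequences and repeat the measurement before ranking.

**State the limits.** Raw counts are not strict ceilings, because extraction and primer mismatches also lose target. Confirmed assA indicates potential, so seek alkylsuccinates to support any recommendation for natural recovery. The two markers do not always occur together, and degradation can proceed where either goes undetected.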